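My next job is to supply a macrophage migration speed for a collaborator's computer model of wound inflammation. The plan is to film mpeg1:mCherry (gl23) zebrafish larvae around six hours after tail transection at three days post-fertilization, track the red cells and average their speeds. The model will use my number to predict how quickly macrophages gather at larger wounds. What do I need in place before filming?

I need to know that each track belongs to a macrophage. This red line also labels some neutrophils, so tracking everything red would overcount macrophages and mix faster cells into my average. I will film larvae that also carry the neutrophil reporter mpx:GFP (i114), expecting both colors in something like a seventh of the labeled wound cells. Wherever single slices show red and green spread evenly through one cell, I will file its track under neutrophils. My collaborator will get the speed calculated from red-only tracks.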